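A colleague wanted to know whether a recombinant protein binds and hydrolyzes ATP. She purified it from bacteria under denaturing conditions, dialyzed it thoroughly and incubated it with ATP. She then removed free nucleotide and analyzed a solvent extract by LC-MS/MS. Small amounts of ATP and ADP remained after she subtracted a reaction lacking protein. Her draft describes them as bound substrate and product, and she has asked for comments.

Subtracting a reaction lacking protein is nearly everyone's first move, and it does cover carryover and spontaneous hydrolysis. However, it assumes that the protein started empty. Cellular ATP and ADP can remain after denaturation and dialysis, so both of her peaks could predate the assay. How often this happens is unknown, but even traces matter with signals this weak.

The essential revision is to process the same batch without ATP, together with a buffer blank. For each nucleotide, she should subtract the matching blank and divide by moles of recovered monomer. She should then report the value with ATP, the value without it, and their difference. Only a difference beyond replicate uncertainty supports additional binding.

Calling the ADP a product requires a time course of unseparated reactions. Turnover is the complete reaction's ADP formation rate, less the rates for ATP alone and protein alone, divided by monomer concentration. Her chromatography must resolve the nucleotides, since ATP fragments to ADP in the source. Phosphate release, a mock purification and active-site mutants, each with its own baseline, would test the conclusion.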